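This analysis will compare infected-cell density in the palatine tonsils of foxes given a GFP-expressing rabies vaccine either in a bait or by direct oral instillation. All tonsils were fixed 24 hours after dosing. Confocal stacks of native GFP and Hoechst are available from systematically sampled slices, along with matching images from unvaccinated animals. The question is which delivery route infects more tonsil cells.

GFP and viral nucleoprotein coincide in fox tonsils on day 1, whereas from day 2 some cells rich in nucleoprotein lack fluorescence. Later samples therefore need infection defined by nucleoprotein staining. Ours were all fixed at 24 hours, so we will count by GFP as usual.

We will set the threshold from unvaccinated tissue, count nucleated green cells, and divide by the entire surveyed volume, including regions without foci. Routes will be compared using one density per fox, and conclusions will apply to day 1.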